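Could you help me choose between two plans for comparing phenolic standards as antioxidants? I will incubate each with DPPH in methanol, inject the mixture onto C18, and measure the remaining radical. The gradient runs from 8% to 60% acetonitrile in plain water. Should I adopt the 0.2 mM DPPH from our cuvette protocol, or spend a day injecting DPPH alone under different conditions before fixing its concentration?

The peak you integrate is the radical that survives both the incubation and the trip through the column. Water-rich, unbuffered gradients on C18 convert a variable amount of DPPH to its reduced form, DPPH-H, and can erase the peak even at 1 mM. At 0.2 mM you might have nothing to measure, so spend the day as follows.

1. Keep acetic acid out of the eluent.
2. Inject fresh DPPH alone under your gradient and under isocratic 60% acetonitrile, matching concentration, flow and volume. Integrate the radical at 517 nm and DPPH-H at 330 nm. If radical areas and radical/DPPH-H ratios agree, keep your concentration.
3. If the gradient gives less radical and more DPPH-H, run 0.5–2.5 mM DPPH through it. Find where the ratio levels off, making sure the detector is not saturated.
4. First try a final concentration on that plateau, such as 2.5 mM if it starts at 2 mM, and repeat the comparison.

Once the runs agree, measure every standard against a DPPH-only control on the same gradient.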